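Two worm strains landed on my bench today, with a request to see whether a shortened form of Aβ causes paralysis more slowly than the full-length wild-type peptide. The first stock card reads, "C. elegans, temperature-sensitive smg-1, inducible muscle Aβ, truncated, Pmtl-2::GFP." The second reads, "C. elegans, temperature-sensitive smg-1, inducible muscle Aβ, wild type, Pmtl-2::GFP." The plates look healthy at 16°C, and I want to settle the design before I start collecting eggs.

I should compare these two strains directly, using the ordinary paralysis assay. I would hesitate if one were marked with rol-6(su1006), since Rollers paralyze later than intestinal GFP worms with the same construct, even though they already move oddly. That can pass for protection. But both cards list Pmtl-2::GFP and the same smg-1 background, so the wild-type Aβ strain is already the right reference. I have no extra strain to order and no marker adjustment to make.

First I will do a pilot to find the scoring window. I will synchronize both strains, raise them at 16°C to the third larval stage, and put them at 25°C together. Scoring normally starts 12 to 18 hours later. As these are GFP strains, I will start at 12 hours and return every two hours.

For the assay proper, I need three populations of each strain, adding up to more than 100 worms per genotype. I will do the whole thing at least three times.

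Then I will graph the fraction that remains unparalyzed against hours since the shift and note where each curve crosses one half. That gives me T50. My estimate is T50(truncated) minus T50(wild type), always taken within a run. If it is consistently positive, the truncated strain paralyzes more slowly.

Before attributing a delay to the peptide's properties, I will make the usual expression check, because a smaller amount of Aβ could also buy the worms time. I will harvest at about 24 hours and blot with an antibody that recognizes both forms. I will total the monomer and oligomer signal down each full lane and divide by the loading signal.

If expression is comparable and the delay repeats, I will report that as evidence that the truncated construct is less toxic in this assay. An independent pair would strengthen the conclusion, but I can start collecting eggs from these tomorrow.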